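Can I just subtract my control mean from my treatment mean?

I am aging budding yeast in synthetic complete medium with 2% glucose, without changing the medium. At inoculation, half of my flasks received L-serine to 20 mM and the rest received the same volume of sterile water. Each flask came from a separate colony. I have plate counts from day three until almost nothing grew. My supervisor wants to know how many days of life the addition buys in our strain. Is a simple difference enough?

Yes, a simple difference answers that question.

The time to worry about this subtraction is when the control flasks contain D-serine. People choose it because it cannot replace L-serine as a nutrient, but at around 10–30 mM it can extend survival too. Subtracting it then removes part of the benefit you meant to measure. Your controls received water, so they already show what happens without a supplement, and there is nothing to correct.

Start by turning the plate counts into colony-forming units per millilitre. Multiply the colonies by the dilution factor and divide by the millilitres plated. If you spread several plates from one flask on one day, average them into a single value.

Next, treat day three as age zero and divide every later value by that flask's day-three value. You now have one survival curve per flask, beginning at one. Plot them all, and check any odd jumps against your dilution records.

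Then find the area under each curve. Each interval contributes its length in days multiplied by the average of the surviving fractions at its two ends. The sum estimates that flask's mean lifespan from day three. You followed the cultures nearly to extinction, so the unobserved tail should matter little.

Finally, average those areas for each group and subtract the water mean from the serine mean. The standard error is the square root of (s₁²/n₁ + s₂²/n₂), where each s is the standard deviation among flasks and each n is the number of flasks. A Welch t procedure in any statistics package will give you the 95% confidence interval.

Give your supervisor both group means, their difference and its interval. Describe the difference as the total effect of adding 20 mM L-serine at inoculation in your strain and medium, which is exactly the quantity you were asked for.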